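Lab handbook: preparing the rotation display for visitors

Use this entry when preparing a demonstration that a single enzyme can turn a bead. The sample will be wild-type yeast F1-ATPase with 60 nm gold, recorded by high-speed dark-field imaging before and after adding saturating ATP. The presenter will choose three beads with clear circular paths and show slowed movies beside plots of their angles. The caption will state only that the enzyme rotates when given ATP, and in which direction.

A bead attached off-center to the enzyme's shaft travels around a small orbit as the shaft turns. The camera records that orbit with some position noise. If the orbit is wide compared with the noise, the points form a ring. Otherwise, even a working motor leaves a blob.

Choosing among these shapes matters when a few beads must represent a population's speed. For wild-type yeast F1 with 60 nm gold, timing the angles of hand-picked rings gives a maximum speed about 20% below that from selecting and measuring by power spectrum. This caption, however, claims only rotation and its direction. A clear example establishes both, whatever its speed relative to its neighbors, so choose by eye as usual.

1. Record the same field before and after adding ATP. Visitors can then see the same beads under both conditions.
2. Plot each bead's positions and look for rings with empty centers. The angle is well defined when the track stays away from the middle.
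3. Pass over unusually bright spots and tracks that hop to a neighbor. The display should show one bead on one motor.
4. Fit a circle to each chosen ring. Its center, (x₀, y₀), provides the origin for measuring angles.
5. Calculate atan2(y − y₀, x − x₀) in every frame and unwrap the result. Successive turns then accumulate into a steady trend that is easy to distinguish from jiggling.
6. Account for any mirror reversal in the optics or software, and state the viewing side. Clockwise and counterclockwise depend on the viewpoint.
7. Slow the playback until individual turns are visible, because the real motion is much too fast to follow.

Export the three clearest examples with their angle plots and their clips from before ATP addition, and put them on display.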